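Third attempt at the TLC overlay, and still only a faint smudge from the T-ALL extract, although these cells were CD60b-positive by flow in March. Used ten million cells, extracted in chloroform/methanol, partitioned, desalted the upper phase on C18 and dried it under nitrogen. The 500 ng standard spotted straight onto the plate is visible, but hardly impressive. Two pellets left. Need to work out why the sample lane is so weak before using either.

I'd suspect weak detection first, because 500 ng spotted directly should be strong, and ten million cells may contain much less.

Keep both pellets frozen and spot 10 to 500 ng of fresh standard. Try more primary overnight at 4°C, fresh secondary matched to its isotype, chemiluminescence and less plastic coating. Aim to see a few tens of nanograms after chromatography.

Next, spike standard into spare negative cells, extract, and check both phases and the C18 flow-through and eluate. Re-extract or reload wherever it's lost. Conversion to GD3 means deacetylation, so keep everything neutral and cool.

If both tests pass, load one whole pellet's extract in a narrow band, keeping the protein residue. Should that fail, save the last for LC-MS and repeat the flow if you can, since expression may have drifted since March. Also run a CD60b Western on the residue, because these antibodies can bind glycoproteins, so flow-positive cells may contain little of the lipid.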